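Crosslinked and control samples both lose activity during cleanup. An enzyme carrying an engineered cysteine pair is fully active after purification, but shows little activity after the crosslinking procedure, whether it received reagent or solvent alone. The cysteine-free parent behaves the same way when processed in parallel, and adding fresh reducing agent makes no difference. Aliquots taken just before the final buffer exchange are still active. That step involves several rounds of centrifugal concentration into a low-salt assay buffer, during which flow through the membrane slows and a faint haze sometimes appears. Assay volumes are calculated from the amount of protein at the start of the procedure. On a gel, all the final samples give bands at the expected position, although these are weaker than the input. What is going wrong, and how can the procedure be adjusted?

You are most likely losing protein during the final buffer exchange. The haze and slowing flow suggest aggregation as the salt falls and protein builds up at the membrane, and adsorption to the filter may add to the loss. Because your assay volumes assume full recovery, missing enzyme looks like inactive enzyme. Your controls argue against the crosslinker, mutations or oxidation.

To check, spin a final sample at about 16,000 g for 10 minutes, measure the supernatant concentration, and assay equal amounts of protein from before and after exchange. Normal specific activity means the problem is recovery, while a lower value means some soluble enzyme is damaged too. Run the pellet, filtrate and an SDS rinse of the membrane on a gel to distinguish precipitation, leakage and sticking. SDS dissolves aggregates, so a band at the right position doesn't establish solubility.

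Next time, use a spin desalting column equilibrated in a buffer the enzyme tolerates, starting with your purification buffer or about 150 mM NaCl with 5% glycerol. Keep the pH at least one unit from the pI. Dilute into low salt only in the assay, using the measured final concentration.

If you must concentrate, do it once with salt present, mixing between short spins. If recovery stays poor, try dialysis, or simply quench and dilute, since your aliquots are active before exchange.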